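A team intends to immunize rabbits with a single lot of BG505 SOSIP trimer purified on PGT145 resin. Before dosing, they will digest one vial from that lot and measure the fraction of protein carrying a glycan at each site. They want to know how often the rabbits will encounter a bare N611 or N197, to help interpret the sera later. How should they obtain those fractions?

Begin with a harvest containing several classes of trimer. Let class i make up a fraction fᵢ of the harvest, have occupancy gᵢ at the site, and be recovered with efficiency rᵢ. Occupancy across secreted trimer is then

S = Σfᵢgᵢ,

whereas occupancy in the purified lot is

L = Σfᵢrᵢgᵢ / Σfᵢrᵢ.

The two can differ whenever recovery varies with glycosylation. Such selection is probably why PGT145 material exceeds tag-captured, size-fractionated material by more than 20% at a few sites, including N197 and the faraway N611. Someone seeking S should therefore compare both preparations site by site.

The rabbits, though, will receive the purified lot. Their exposure is set by L, and a vial of that lot measures L directly, with the recoveries already included. A second purification would describe protein that no animal receives.

For each site, calculate L as occupied peptide divided by the sum of occupied and vacant peptide, and take 1 − L as the bare fraction. The team should analyze the one vial and record the results as those of the PGT145-purified lot.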